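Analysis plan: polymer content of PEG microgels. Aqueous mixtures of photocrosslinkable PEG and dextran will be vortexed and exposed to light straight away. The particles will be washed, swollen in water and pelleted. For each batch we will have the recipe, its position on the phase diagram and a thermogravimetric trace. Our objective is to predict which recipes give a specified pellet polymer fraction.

The conventional predictor is the tie-line's PEG-rich endpoint, but that describes equilibrium. Vortexing appears to partly homogenize the phases, so immediate curing captures something nearer the overall composition. We will therefore regress pellet polymer fraction on overall PEG concentration, with an intercept, over at least a twofold range, and interpolate to our targets. Packing will be identical and the delay before curing short and fixed, since long waits raise polymer content. Because supporting evidence is limited, we will also compare equal overall PEG on two tie-lines, expecting similar pellets.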